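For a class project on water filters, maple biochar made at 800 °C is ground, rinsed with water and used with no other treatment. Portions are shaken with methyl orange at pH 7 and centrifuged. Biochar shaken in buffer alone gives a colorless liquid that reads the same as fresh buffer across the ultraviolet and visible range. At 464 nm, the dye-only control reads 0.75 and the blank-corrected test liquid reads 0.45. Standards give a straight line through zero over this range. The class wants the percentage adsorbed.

**1. What would a hasty result get wrong in this type of assay, and when?**

It would count dissolved dye as adsorbed if something in the liquid had moved the dye's band. That can happen with biochar oxidized in nitric acid or harsh nitric/sulfuric acid, which may shed brown fragments even after washing. They apparently bind some dyes and shift their bands about 35 nm toward longer wavelengths, an effect that a biochar-only blank cannot remove.

**2. Does that concern apply to the maple sample?**

It does not. This biochar was only ground and rinsed, so it never underwent the oxidation that produces those fragments. Its dye-free liquid is also indistinguishable from buffer. The reading at 464 nm can be converted to concentration in the ordinary way.

**3. What is the result?**

Percent adsorption is 100 × (C0 − Cf)/C0, with C0 the control concentration and Cf the concentration remaining. Absorbance is proportional to concentration here, so this becomes 100 × (0.75 − 0.45)/0.75 = 40%. The class should report that value along with the dose, starting concentration, pH and contact time.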